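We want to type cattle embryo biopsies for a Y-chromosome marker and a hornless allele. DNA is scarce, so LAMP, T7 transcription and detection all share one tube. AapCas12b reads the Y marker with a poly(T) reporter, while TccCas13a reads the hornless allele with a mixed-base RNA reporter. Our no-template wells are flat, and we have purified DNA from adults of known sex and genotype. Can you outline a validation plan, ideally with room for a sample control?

A quick reading could label male embryos as hornless when they lack the allele. AapCas12b, activated by the Y marker, can cut the mixed-base reporter too. No-template wells miss this because the enzyme remains inactive. Not every lab encounters it, so test your own mixture.

1. Most importantly, run abundant DNA from a horned bull lacking the allele. If the RNA channel stays at the no-target baseline, keep your design.
2. If it rises, omit Cas13a. A persisting signal that requires activated Cas12b calls for a different reporter.
3. In that case, read the allele with HheCas13a and poly(U), which AapCas12b spares. Screen primers and guides first, because usable one-pot signal is not assured.
4. TccCas13a can then serve only as the sample control. A Y signal also counts as a valid sample, and a completely dark tube is invalid. Lower the poly(U) concentration if TccCas13a leaks into that channel.
5. Start at 56 °C for one hour with 80 nM of each enzyme–guide complex, 4 µM poly(T), 1 µM poly(U) and 2 µM mixed-base reporter. Test blanks, single targets and every combination.

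Evidence for three channels is limited, and crude biopsy lysates need separate validation.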